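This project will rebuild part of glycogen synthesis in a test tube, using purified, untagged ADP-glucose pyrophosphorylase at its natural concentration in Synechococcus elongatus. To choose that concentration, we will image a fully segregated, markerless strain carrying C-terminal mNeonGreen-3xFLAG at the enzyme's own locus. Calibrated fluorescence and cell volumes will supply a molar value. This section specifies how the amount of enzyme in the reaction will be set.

We will use twice the concentration obtained by imaging, provided that localization and cell shape are normal. This tag tends to halve protein levels in S. elongatus despite native regulation, so copying the imaged value would probably leave our reaction short of enzyme. Because the factor is only weakly established, we will check it before the final assays. Four matched cultures each of tagged and wild-type cells will undergo mass spectrometry, with shared native peptides normalized to the bulk proteome. We will then divide the imaged concentration by the measured tagged-to-wild-type ratio.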